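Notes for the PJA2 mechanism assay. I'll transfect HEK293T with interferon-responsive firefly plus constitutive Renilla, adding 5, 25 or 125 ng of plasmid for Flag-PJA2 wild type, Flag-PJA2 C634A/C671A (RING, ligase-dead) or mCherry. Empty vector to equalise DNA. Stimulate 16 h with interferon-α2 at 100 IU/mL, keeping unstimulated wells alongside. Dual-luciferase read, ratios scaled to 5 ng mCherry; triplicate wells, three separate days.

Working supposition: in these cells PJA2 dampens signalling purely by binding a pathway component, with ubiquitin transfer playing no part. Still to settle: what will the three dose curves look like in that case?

The obvious expectation is that mCherry stays flat at about 1 in stimulated wells, while wild type and C634A/C671A both reduce the signal progressively from 5 to 125 ng. Unstimulated wells should stay low throughout.

Unequal protein levels could separate the two PJA2 curves. RING ligases often promote their own turnover, so the dead mutant may accumulate more and inhibit at a somewhat lower dose. That pushes away from a false conclusion that catalysis is needed. To look inactive, the mutant would have to be so scarce that 125 ng did no more than a barely effective wild-type dose, or have lost its binding site. Neither is likely from two substitutions in the small C-terminal RING of a roughly 700-residue protein. A two- or threefold abundance difference would only shift the curve by less than one step of this 25-fold titration.

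The straightforward prediction holds. Expect a flat mCherry line and two similar, descending PJA2 curves, with the mutant suppressing about as well as wild type, or slightly better.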